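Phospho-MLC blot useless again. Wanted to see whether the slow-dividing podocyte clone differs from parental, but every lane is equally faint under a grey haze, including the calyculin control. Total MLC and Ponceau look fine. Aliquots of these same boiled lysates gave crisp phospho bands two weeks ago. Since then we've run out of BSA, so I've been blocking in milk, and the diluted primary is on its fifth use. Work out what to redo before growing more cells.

Redo just the blot, using the existing lysates, fresh primary and BSA. The faint calyculin lane and haze point to detection, most likely exhausted antibody, with milk possibly contributing. This blot says nothing about the clone yet.

Borrow BSA and block at 5% in TBST for an hour. Incubate overnight at 4°C with primary freshly diluted in BSA, wash well, and use fresh secondary and ECL. Run parental, clone and calyculin samples, ideally from unthawed aliquots.

If the calyculin band returns, compare the lines as phospho over total MLC. If it stays faint, try another antibody vial and make one fresh calyculin lysate to run beside the old. Only a strong fresh band beside a weak old one justifies regrowing everything, since boiled lysates usually keep well frozen.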